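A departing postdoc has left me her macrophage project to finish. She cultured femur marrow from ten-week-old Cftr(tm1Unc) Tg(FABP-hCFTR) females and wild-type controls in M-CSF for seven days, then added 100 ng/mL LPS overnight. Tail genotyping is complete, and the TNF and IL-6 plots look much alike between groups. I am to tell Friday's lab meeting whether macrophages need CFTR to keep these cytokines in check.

The FABP-hCFTR part of the strain name stops me. That transgene is meant for the gut, but macrophages express it too, and tail genotyping says nothing about expression. Her plots therefore cannot show that CFTR is unnecessary, though they do not prove rescue either.

I will test her differentiated cells by RT-qPCR for mouse and human CFTR, and blot with an antibody recognizing both. On Friday I will call the question open and propose repeating the stimulation with nulls lacking the transgene, checked the same way, alongside their wild-type littermates.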